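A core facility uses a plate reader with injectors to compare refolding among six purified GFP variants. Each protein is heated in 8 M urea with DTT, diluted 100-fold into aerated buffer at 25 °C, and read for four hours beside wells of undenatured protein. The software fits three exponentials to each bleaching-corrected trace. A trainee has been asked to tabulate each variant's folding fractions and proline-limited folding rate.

**1. What would be wrong with a table listing all three phases as folding?**

The slowest may be chromophore maturation, because purified preparations can apparently contain immature protein that refolds and then oxidizes. For GFP, this typically supplies 10–20% of recovery at about 0.02 min⁻¹. Labeling it proline-limited understates that rate roughly eightfold, and counting it shrinks each folding fraction by 10–20% of its value.

**2. Which wells should the trainee add?**

Every variant needs a sample denatured with 5 mM dithionite, which reduces the chromophore, and diluted into aerated buffer without dithionite. Fitting F = A[1 − exp(−kmat·t)] gives its reoxidation rate. One control cannot serve the whole plate, since variants differ by up to about tenfold.

**3. How should the table then be filled in?**

Compare each freely fitted third rate with its own kmat. Where they agree within uncertainty, list the third amplitude, A3, separately as inferred maturation. Report A1/(A1 + A2) and A2/(A1 + A2) as the folding fractions, and the second rate as proline-limited. Where they disagree, investigate aggregation or trapped intermediates.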